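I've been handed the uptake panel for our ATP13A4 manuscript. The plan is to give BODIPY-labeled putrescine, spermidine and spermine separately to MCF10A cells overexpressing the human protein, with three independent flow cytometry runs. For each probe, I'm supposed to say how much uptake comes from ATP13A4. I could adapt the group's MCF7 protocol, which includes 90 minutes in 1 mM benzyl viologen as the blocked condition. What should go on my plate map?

A quick subtraction using that protocol would say that ATP13A4 contributes next to nothing, when it actually increases uptake by a factor of ten or more. Benzyl viologen works on native MCF7 uptake but doesn't detectably touch uptake in these overexpressers. Perhaps it hits an upstream step specific to MCF7, or another transporter there, but those ideas are untested and my choice doesn't depend on them.

My blocker will be MGBG, methylglyoxal bis(guanylhydrazone), which lowers uptake of all three probes in this system. For each probe I need six conditions: parental, wild-type and inactive D486N cells, each with vehicle and with drug. They get 30 minutes of pretreatment, with MGBG at 10 µM, followed by 2 hours of 1 µM probe.

I'll include a dead-cell stain and harvest on time. MGBG also suppresses polyamine synthesis, and overexpressers tolerate a full day of it less well. An unchanged low parental signal is expected, and leftover wild-type signal won't surprise me. I'll plot the MGBG bars as the blocking control and report wild type minus D486N as ATP13A4's share.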